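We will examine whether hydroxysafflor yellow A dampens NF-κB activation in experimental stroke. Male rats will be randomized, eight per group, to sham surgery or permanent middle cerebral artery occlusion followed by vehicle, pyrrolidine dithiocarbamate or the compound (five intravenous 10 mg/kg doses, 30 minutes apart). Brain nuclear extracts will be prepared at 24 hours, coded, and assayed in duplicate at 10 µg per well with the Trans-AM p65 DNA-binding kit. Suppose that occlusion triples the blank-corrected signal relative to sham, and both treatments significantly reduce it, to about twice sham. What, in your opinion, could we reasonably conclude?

The Trans-AM assay captures NF-κB on an immobilised consensus oligonucleotide and, after washing, detects it with an antibody against p65. Could indiscriminate sticking of extract protein explain the signal? Other proteins would largely go unseen by that antibody, and the binding buffer and washes suppress sequence-independent attachment. With 10 µg in every well, residual background should also be similar across groups. To produce your pattern, it would have to rise severalfold with occlusion and then fall with both treatments, which is implausible.

You could reasonably conclude that occlusion increases nuclear p65 DNA-binding activity at 24 hours and that hydroxysafflor yellow A dampens this increase. Falling from three times sham to twice sham is a reduction of about one third in total signal, or about half of the stroke-induced rise. The response to pyrrolidine dithiocarbamate, an established inhibitor of NF-κB activation, supports this reading. With randomised animals and coded samples, the result would be sound evidence that this regimen partially suppresses NF-κB activation in ischaemic rat brain.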